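How can a test work perfectly and still miss what it seeks? Sugar chemists detect galactose at the end of a chain by snipping it off with an enzyme. In zebrafish eggs, some of that galactose sits on a second galactose, where the customary enzyme cannot remove it, and so it goes unrecorded.

Neuropathologists have an exquisitely sensitive stain for mercury, silver and bismuth. Even so, unstained brain sections often reveal these metals when sampled by laser and analyzed by mass, probably because the stain develops only certain inorganic deposits. Both tests recognize a subset and get credited with the whole.

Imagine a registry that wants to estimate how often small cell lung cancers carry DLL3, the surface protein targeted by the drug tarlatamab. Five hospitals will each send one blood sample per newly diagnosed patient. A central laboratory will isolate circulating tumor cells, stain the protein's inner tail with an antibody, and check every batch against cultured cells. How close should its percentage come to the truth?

This is another total measured through one narrow feature, and forms without that feature will be left out. The antibody resembles the enzyme or the metal stain, and protein with a different tail is what could slip past. As the drug attaches outside the cell, any such error would make its target seem rarer than it is.

Cells can splice a gene's message in different ways, and this can apparently leave numerous tumor cells tail-negative in someone who benefits from tarlatamab. How often is unknown, and cultured controls offer no clue. The registry should record "cytoplasmic epitope not detected", meaning that the inner site wasn't seen. Before counting those cases as lacking the target, it should stain spare cells for the outer domain and sequence the part of the message that encodes the tail.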